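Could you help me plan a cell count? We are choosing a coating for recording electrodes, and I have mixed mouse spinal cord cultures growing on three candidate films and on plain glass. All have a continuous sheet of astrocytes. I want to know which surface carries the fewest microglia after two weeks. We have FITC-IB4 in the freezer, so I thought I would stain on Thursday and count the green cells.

Base your ranking on Iba1. IB4 can show round microglia clearly while leaving branched ones lost among the astrocytes. A film that keeps microglia ramified could then win simply because you cannot see them.

Fix for 25 minutes in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and block in 2% donkey serum for two hours. Apply rabbit anti-Iba1 overnight at 4°C, starting at 1:800 and titrating on the glass controls until fine processes show. Follow with a Cy5 secondary for an hour and a nuclear stain. Add your lectin in buffer containing calcium.

Take ten or more random fields per culture at fixed settings, without consulting the green channel. Rank the films by nuclei within Iba1-positive bodies per unit area, and list round, IB4-bright cells separately.

My concern comes from qualitative staining in rat cortical cultures, and your mouse cells may differ. On glass, mark the cells visible by lectin alone, then calculate what share of the ramified Iba1-positive cells you found.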